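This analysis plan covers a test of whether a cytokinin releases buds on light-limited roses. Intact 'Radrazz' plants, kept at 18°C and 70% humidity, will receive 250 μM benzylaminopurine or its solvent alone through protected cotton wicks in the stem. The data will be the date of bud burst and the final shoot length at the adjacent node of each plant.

The delivery route needs no change. Crystals form along protected wicks in these roses when sugar is supplied at 300 mM or more, and such solutions call for feeding through a cut leaf stalk. Ours is a hormone at 250 μM, over a thousand times more dilute, and wick-fed benzylaminopurine at this strength releases the adjacent bud under low light.

Each plant will count as one replicate. We will keep the wicks and compare burst frequency, timing and shoot length with the solvent controls, reporting each difference with a confidence interval.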